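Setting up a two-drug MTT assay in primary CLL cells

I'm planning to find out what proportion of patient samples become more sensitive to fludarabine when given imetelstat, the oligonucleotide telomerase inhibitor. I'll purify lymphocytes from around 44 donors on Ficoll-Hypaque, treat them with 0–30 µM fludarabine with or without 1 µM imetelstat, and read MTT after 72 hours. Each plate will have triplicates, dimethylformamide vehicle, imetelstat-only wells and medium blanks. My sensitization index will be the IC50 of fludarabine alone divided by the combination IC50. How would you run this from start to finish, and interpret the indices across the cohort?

Let's start with the cells. We take fresh blood, separate it on Ficoll, and check viability and CD19/CD5 purity, aiming for roughly 90%. Resting CLL cells reduce MTT weakly, so we plate densely, around 300,000 to 500,000 per well, after checking linearity. We add imetelstat and about eight fludarabine concentrations, keeping dimethylformamide constant and low. At 72 hours we add MTT for about four hours and solubilize without aspirating these loose cells. Samples whose untreated signal barely exceeds the blank are unevaluable.

Could imetelstat's own toxicity look like sensitization? It could if we normalized everything to vehicle. Our imetelstat-only wells solve that: they define 100% for the combination curve, while vehicle defines it for fludarabine alone.

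Could any oligonucleotide do the same thing? Imetelstat is a lipid-conjugated polyanion, so sequence-independent effects are plausible, although it lacks the CpG motifs that strongly stimulate CLL cells. Even a large effect of that kind would still be sensitization by imetelstat, so our proportion would stand. It matters only if we claim a telomerase mechanism, for which we would want a matched mismatch oligonucleotide and telomerase activity measurements in a subset. These cells barely divide, so telomere shortening would not explain a 72-hour effect.

So we can run the plan as designed. We fit paired curves for each donor and read an index above one as sensitization, near one as no change, and below one as protection. We set the responder threshold beforehand from repeat-assay variation, perhaps 1.5 to 2-fold. If only the combination reaches 50% inhibition by 30 µM, we report a lower bound on the index, and if neither does, it is indeterminate. Finally, we report the geometric mean of the measurable indices and the responder fraction, whose 95% interval with 44 donors will be up to roughly 15 percentage points either way.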